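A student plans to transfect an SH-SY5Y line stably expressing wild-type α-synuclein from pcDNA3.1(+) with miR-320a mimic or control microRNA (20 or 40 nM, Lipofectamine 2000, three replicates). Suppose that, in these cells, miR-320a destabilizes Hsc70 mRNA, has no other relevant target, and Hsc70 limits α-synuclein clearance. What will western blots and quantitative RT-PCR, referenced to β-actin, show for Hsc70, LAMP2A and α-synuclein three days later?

Your student's RT-PCR will report transcript abundance, while the blots will report the balance of protein synthesis and removal. Hsc70 delivers α-synuclein to LAMP2A for lysosomal uptake, so losing Hsc70 should slow removal without requiring any change in the receptor or in α-synuclein transcription. If the mimic did nothing, all three proteins and transcripts would match the control microRNA samples.

Stable α-synuclein overexpression could itself have shifted Hsc70 or LAMP2A levels. However, both arms use the same line, so they share that baseline. To change the answer, overexpression would have to disable the pathway so thoroughly that Hsc70 no longer mattered, and your premise that Hsc70 limits clearance excludes that.

The signal could also be hidden. Hsc70 is abundant and fairly long-lived, and untransfected cells will dilute any decrease. Three days of turnover and cell division should nevertheless allow a visible fall at ordinary mimic transfection efficiencies, although α-synuclein accumulation will lag behind it. An antibody that also recognizes inducible Hsp70 could mask the fall, but an Hsc70-specific one avoids this. Conversely, extra transcription from the vector could imitate slower clearance, but lipid exposure and RNA dose are matched, there is no other relevant target, and the α-synuclein RT-PCR would reveal it.

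Relative to β-actin and the control microRNA, I would expect lower Hsc70 mRNA and protein, essentially unchanged LAMP2A mRNA and protein, and more α-synuclein protein with unchanged α-synuclein mRNA. The changes will probably be moderate, and may be somewhat larger at 40 nM unless 20 nM already saturates the effect. That pattern would fit reduced Hsc70-dependent clearance.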